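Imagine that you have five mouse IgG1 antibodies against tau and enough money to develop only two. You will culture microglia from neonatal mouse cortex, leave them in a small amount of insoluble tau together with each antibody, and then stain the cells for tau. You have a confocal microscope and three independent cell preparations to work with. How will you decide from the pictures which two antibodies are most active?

Most of us would look for the cells with the most tau, reasoning that a good antibody helps microglia eat. But these cells digest while they eat. Your picture shows what entered minus what was lost, and gives you neither rate.

In this system, active antibodies make the cells dimmer, leaving roughly a third to two-thirds of control staining. Stop the antibody from engaging Fcγ receptors, and staining climbs to around twice that of cells given tau without anti-tau antibody. So brightness would put a disabled antibody above its working parent. The dimming holds for several mouse IgG1 antibodies, whereas the receptor dependence and doubling are established for one. The receptors probably hasten lysosomal degradation, though they might alter how much tau enters or sticks.

Here is a workable procedure. First, premix about 6 ng/ml tau in serum-free medium with 10 µg/ml of each antibody, or a matched isotype control, for 30 to 45 minutes at 37°C. Put the mixtures on the cells.

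Second, run parallel wells with the receptors blocked. Give those cells about 3 µg/ml anti-CD16/CD32 an hour and a half ahead, and include it again with the complexes.

Third, at your usual endpoint, wash, fix and permeabilise. Detect tau with a non-mouse antibody against a distant epitope, and measure stained spot area per viable cell.

Fourth, look at the blocked wells before you rank anything. If blockade brightens them, rewarding brightness will misrank receptor-dependent activity. Where blockade dims cells, brightness is a reasonable readout, but here your default is lowering.

Finally, within each preparation, divide each candidate's value by the isotype value and subtract the result from one. Call that net lowering of cellular tau staining, because an antibody that simply kept tau out would score well too. Spend your money on the two that lower it most.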